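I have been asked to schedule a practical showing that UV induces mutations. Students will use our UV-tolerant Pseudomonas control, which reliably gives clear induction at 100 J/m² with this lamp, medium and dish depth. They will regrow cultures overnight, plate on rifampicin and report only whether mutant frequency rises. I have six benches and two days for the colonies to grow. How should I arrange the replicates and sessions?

Before counting plates, I pause over the single high dose, since driving a process harder can shrink its yield. Yeast gene arrays can expand less with two strong DNA nicks than with an unequal pair. Sensitive pseudomonads can likewise seem negative at 100 J/m² despite having the mutagenic polymerase Pol V, probably through excessive killing. With unknown isolates I would need room for low doses.

But a false negative needs a strain whose response disappears at that dose. Ours is a tolerant control that responds clearly under these very conditions, and a clear positive is valid. I will give each bench one independent culture, split between 0 and 100 J/m². We will irradiate on Monday, plate for resistant and viable cells on Tuesday, and compare class medians on Thursday.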